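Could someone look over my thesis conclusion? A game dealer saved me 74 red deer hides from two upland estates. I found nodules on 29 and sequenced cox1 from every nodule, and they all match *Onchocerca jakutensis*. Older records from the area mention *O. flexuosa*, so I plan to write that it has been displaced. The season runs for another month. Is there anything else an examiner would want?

**Best answer:** The dealer saved you only the hides. Nodules of *O. flexuosa* lie mainly in the fascia covering the back muscles and usually remain there when the skin comes off, while those of *O. jakutensis* adhere to the skin. You could get your result from herds full of mixed infections.

For now, write: "*O. jakutensis* was confirmed in 29 of 74 hides. *O. flexuosa* was not adequately sampled and may still be common." Then use the remaining month as follows.

1. Attend skinning and tag each hide to match its carcass. Seeing carcasses before trimming matters more than anything else here. Take consecutive deer, whether or not they show nodules.
2. Inspect the inside of the hide, concentrating on the lower back and thighs. On the carcass, work along the fascia from the shoulder blades to the sacrum and down the thighs.
3. Label nodules by animal, surface and region. Enter a missing surface as unexamined, never as negative.
4. If your thesis covers species without nodules, such as *O. skrjabini*, remove roughly 8 by 10 cm of skin at the sternum and carpal joints. Digesting it with subtilisin after shaving finds free worms more dependably than methylene blue does.
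5. Combine morphology with cox1 or nd5 for material from both surfaces. Do not name worms by site, as *O. jakutensis* also turns up free over the sternum. Databases may lack *O. garmsi*.
6. Make a table of species by surface. The separation rests on few observations, and this will show how well it holds with your dealer's technique.
7. Work out each prevalence among deer whose relevant tissue you searched.

An examiner may ask for an upper 95% limit on a zero count. That is about 3/(n × s), for n deer and a probability s of detecting an infected one. Offer none for *O. flexuosa* from your 74 hides, because s is unknown and could be almost zero.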